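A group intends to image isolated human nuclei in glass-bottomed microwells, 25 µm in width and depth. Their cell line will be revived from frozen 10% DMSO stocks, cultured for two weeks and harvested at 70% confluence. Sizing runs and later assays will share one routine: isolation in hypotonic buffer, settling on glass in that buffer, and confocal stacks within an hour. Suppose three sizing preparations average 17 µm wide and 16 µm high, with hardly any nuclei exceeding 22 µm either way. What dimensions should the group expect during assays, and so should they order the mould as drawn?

A cell leaving a 10% DMSO stock undergoes abrupt osmotic changes and may be stressed for a day or two. Could its nucleus still reflect that at harvest? Two weeks of growth and medium changes remove the DMSO and allow repeated divisions, so there is little reason to expect a lasting size effect. Harvesting at 70% confluence also limits shifts in cell cycle distribution caused by crowding.

The large change comes when the cell meets hypotonic buffer. It swells and breaks, and its nucleus, freed from the cytoskeleton, rounds up and may expand as the ionic conditions around its chromatin change. Dimensions taken from intact, adherent cells could be badly misleading here. These dimensions, however, come from nuclei isolated in the assay buffer, so the swelling and rounding are already included.

Next the nucleus sinks, touches glass and waits. Might it flatten or keep swelling? It might, but the sizing nuclei sit on the same material, in the same buffer, within the same hour. Their height is measured directly rather than inferred from width. Refractive mismatch can distort confocal heights, although the usual case of an oil objective looking into aqueous buffer exaggerates them, which would leave more room than expected.

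What is new when the nucleus lands in a well? It now has walls around it, but an average nucleus has 8 µm to spare across the well and 9 µm above it. Even one measuring 22 µm has 3 µm of clearance in each dimension, so the walls should not squeeze it into a different shape. Two typical nuclei would need about 34 µm to sit side by side, which favours single occupancy. The rare oversized nucleus may be excluded, but three preparations indicate that such losses would be slight.

The group should expect nuclei averaging about 17 µm wide and 16 µm high, with hardly any above 22 µm, and should order the mould as drawn.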